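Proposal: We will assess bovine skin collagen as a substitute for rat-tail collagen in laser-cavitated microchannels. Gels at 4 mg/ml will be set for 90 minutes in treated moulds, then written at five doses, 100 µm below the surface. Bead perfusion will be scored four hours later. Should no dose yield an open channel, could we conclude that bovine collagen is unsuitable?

Review: You vary the tool five ways, but sample the material at just one early point in its life. If a solid is still developing, its failure to hold a cavity may reflect when it was tested more than what it is made of.

Rat-tail collagen itself loses its channels when written freshly set, probably because the network cannot yet resist closing as the bubbles subside. I only suspect the same of bovine collagen, but if so, you could reject a usable substitute.

A negative result would thus be inconclusive, as gelation does not guarantee readiness for cavitation. About 24 hours of ageing suffices for 8 µm channels in 4 mg/ml rat-tail gel, though yours may differ. Please write identical channels in hydrated bovine gels aged, say, 2, 24 and 48 hours, alongside a day-old rat-tail control. Once the gas is gone, choose the earliest age, if any, at which lumens reliably remain open and pass 0.5 µm beads.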